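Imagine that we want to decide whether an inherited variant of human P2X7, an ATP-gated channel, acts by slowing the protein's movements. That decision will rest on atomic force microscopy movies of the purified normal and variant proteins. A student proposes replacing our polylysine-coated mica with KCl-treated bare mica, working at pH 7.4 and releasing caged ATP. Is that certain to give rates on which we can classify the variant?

Every rate in such a movie belongs to an adsorbed protein, and adsorption can perturb proteins. A relative of our channel, rat P2X4, can need minutes and high ATP doses on polylysine. With the student's procedure it responds in seconds, although many particles move. If something similar affected our proteins, we might blame a mutation for a delay that the preparation introduced.

So is the proposal certain to work? No. It works for rat P2X4, and even there the improvement may come from pH and ATP delivery as well as the surface. For human P2X7, we can assume neither the problem nor the cure.

Here is what we do. We take one batch of each protein and put it on both coated and bare mica. We hold buffer, dose, delivery and scanning constant, include runs without ATP, and compare each protein with its own independently measured activity. A lag on the coating alone tells us to reduce or replace it. A lag on both sends us to check pH, delivery and activity, then try a bilayer. We classify the variant only after a surface passes that check.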